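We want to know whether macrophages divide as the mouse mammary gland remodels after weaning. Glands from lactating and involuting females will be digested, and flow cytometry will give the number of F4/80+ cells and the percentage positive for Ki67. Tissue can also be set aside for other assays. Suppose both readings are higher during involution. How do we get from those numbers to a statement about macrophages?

Begin with how the percentage is made. The cytometer admits every cell with enough F4/80 staining, whatever its type. Let m be the share of that gate consisting of macrophages, a their Ki67+ fraction, and b the Ki67+ fraction of any other cells admitted. The pooled reading is

P = m × a + (1 − m) × b.

Your question concerns a, but P can rise with a unchanged, either because b rises or because a more proliferative population takes up more of the gate. Higher counts do not resolve this, since cells can accumulate without dividing. Nor does an isotype control, since an unintended cell's staining can be real.

There is a biological reason to care. In interscapular brown fat of young adult male C57BL/6J mice after four days at 6 °C, new macrophages appear while immune proliferation transcripts lie mostly in dendritic cells, including a monocyte-derived subset expressing Adgre1, the F4/80 gene. This isn't established for mammary gland, so you need to identify the cycling cells there yourself.

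1. Assign identity independently of F4/80. Single-cell RNA sequencing is a workable route. In brown fat, Cd209a marks monocyte-derived dendritic cells, high Irf8 and Naaa mark type 1 dendritic cells, Folr2 and Mrc1 mark resident macrophages, and Trem2 and Gpnmb mark lipid-handling macrophages.

2. Overlay Adgre1 with Birc5 and Mki67. Attribute cycling to the clusters containing the two proliferation transcripts.

3. For flow cytometry, estimate a directly. Try CD64+ MerTK+ CD209a− as an initial macrophage definition within the F4/80+ gate, and adjust it as needed.

4. Compare a with P in the same samples. By the equation, a value of a far below P means other cells inflate the pooled reading.

If you measure only P, attribute counts and cycling to "F4/80+ myeloid cells" and do not use that cycling to explain macrophage expansion. Conclude that involution drives macrophage division when cycling rises in cells you have identified as macrophages.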